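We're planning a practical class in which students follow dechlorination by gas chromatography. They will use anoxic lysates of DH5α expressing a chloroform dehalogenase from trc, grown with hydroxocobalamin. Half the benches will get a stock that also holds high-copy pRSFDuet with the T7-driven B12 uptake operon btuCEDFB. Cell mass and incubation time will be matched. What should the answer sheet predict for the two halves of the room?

Your groups differ by something that looks inert on paper but is present in quantity. Systems described as off commonly retain a little activity, which shows up wherever the readout is sensitive to it. Bacterial geneticists see this with CRISPR guides aimed at the template strand. These are often assumed to be inactive, yet their mild repression of ribosomal genes can help cells withstand antibiotics.

In your case, DH5α lacks T7 polymerase, but low-level transcription from many plasmids may provide extra transporter. A dehalogenase short of cobalamin makes a sensitive readout. An answer sheet predicting equal peaks would have students blaming their pipetting for a real effect.

Predict roughly twice the activity with the uptake plasmid, reflecting about twice the cobalt loading, and describe the transcriptional explanation as unproven. The other benches should still see useful activity. Stay with trc in DH5α, since BL21(DE3) can do considerably worse despite having the polymerase. Before printing a number, rehearse with your own enzyme, using 1 µM hydroxocobalamin and overnight anoxic induction at 15 °C, and include an empty-vector culture beside the two class stocks.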